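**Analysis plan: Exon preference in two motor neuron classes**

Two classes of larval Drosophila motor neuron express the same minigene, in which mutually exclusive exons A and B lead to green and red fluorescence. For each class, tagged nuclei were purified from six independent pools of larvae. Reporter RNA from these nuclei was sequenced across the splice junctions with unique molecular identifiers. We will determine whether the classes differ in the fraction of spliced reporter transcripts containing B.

**Rationale.** When exon choice is inferred from fluorescence, terminals can show a stronger preference for the dominant exon than somata do. Such imaging calls for matched compartments and calibration with exchanged colors. Here the measurement is a count of nuclear RNA molecules in both classes. Neither the distribution nor the brightness of the fluorophores enters that count, so standard junction analysis of the single construct is appropriate.

**Quantification.** We will collapse duplicate reads by molecular identifier and count molecules that unambiguously support A or B. Unspliced molecules and those containing both exons or neither will be tabulated separately. Inclusion for each pool will be B/(A + B).

**Inference.** Each pool will serve as one biological replicate. We will fit a beta-binomial model with neuron class as the predictor, allowing for variation between pools, and apply a two-sided test at the 0.05 level.

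**Reporting.** We will present every pool's value, the class means, and their difference with a 95% confidence interval. Conclusions will refer to splicing of the minigene.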